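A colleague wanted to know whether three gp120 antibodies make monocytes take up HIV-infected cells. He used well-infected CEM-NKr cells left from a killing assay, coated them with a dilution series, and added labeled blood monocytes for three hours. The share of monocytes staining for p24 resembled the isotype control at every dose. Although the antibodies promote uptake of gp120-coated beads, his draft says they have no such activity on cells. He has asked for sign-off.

I would hold that conclusion, because these targets can produce a flat curve whatever the antibody's quality. Killing requires contact, but ingestion requires the monocyte to enclose its target, and a CEM-NKr cell is larger than the monocyte. That is the probable obstacle. Good infection does not remove it, and success with small beads says nothing about whether this cell can be engulfed.

Repeat the experiment with primary CD4+ T cells, which are smaller. Activate them with phytohemagglutinin for 48 hours and use them three to four days after infection. A culture with 10–40% p24-positive viable cells is adequate. Coat 30,000 per well, add 90,000 monocytes, and keep the three-hour incubation. Report the percentage of p24-positive monocytes above the isotype value, and verify that they are negative for surface CD3.

Carry the line along on the same plate, as other groups' experience is inconsistent and the size explanation remains an inference. Uptake with primary cells alone would show that the target caused the original negative. Until then, the draft should call the question unresolved.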